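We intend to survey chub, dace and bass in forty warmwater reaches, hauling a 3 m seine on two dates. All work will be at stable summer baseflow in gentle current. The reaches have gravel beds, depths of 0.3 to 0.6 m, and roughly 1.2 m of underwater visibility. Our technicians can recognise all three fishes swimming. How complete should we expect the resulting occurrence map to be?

Most people would first worry about high flows spoiling the hauls, but stable baseflow and gentle current take care of that.

I would look instead at the reliance on catching fast animals in a place where they could be watched. Capture feels dependable when the view is mediocre, because whatever you catch is beyond dispute. That certainty doesn't extend to what you fail to catch, and the conditions that spoil the view may reduce captures as well.

That is the case with a small seine, whose detection drops as clarity declines. It also gains nothing from your deeper water. Expect a map that understates all three distributions, perhaps badly, with occupied reaches shown as empty. Evasion of the net is a plausible reason, though an untested one.

You should get a fuller map by snorkeling. It often yields two to three times the detections for these fishes, although the methods sometimes come out about even, and it is still favoured close to 1 m visibility. Check that you can see more than 1 m horizontally, then search 100 to 200 m upstream at about 2 m per minute in good light. Keep both dates, and record clarity, depth, velocity and temperature. Fit an occupancy model with those covariates, including depth squared, and add visits for any species still likely to be missed.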